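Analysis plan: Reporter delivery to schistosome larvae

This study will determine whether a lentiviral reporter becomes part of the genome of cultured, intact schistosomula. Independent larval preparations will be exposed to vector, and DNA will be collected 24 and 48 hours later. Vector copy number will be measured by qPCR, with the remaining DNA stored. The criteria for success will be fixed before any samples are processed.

Transduction will be accepted only if two criteria are met.

First, the signal must depend on active vector. A matched dose of the DNase-treated stock, inactivated at 65°C for two hours, must yield near-background early and late cDNA. Relative provirus must be clearly higher with active vector for two independent retrotransposon anchor sets. It will be calculated as preamplified copies divided by copies in equally diluted, unamplified DNA.

Second, authentic vector–genome junctions must be recovered. Eligible reads will contain the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Duplicates will be removed and sites within 250 bases merged. Direct joins between the terminal CA and host DNA will be reported separately as integrase products.

Antiretroviral response will not be a criterion, because it could misclassify successful transduction. Treated and untreated larvae are expected to give similar signals, even with compounds needing no activation. As this expectation is provisional, any inhibitor groups will be analysed descriptively, with the stocks verified in mammalian cells. Expression will not be inferred from integration.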